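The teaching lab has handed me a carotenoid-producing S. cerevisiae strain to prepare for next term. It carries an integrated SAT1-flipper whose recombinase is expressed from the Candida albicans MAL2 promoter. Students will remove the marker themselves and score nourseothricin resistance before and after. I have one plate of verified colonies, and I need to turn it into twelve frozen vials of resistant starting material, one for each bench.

My habit would be to grow one flask with antibiotic and divide it up. However, S. cerevisiae with this cassette grows badly in liquid containing nourseothricin, even though it grows on selective plates. Glucose does not fully silence the promoter, and the suspected explanation is that cells keep excising their resistance gene. An antibiotic-free flask could therefore do part of the students' experiment before they arrive. I will raise all the cells on agar.

First, I will streak the strain and its unmarked parent on YPD plates at 10 and at 75 µg/mL nourseothricin. Either can support propagation, and I want one where the parent fails and my strain grows well. I cannot assume that our usual 100 µg/mL natMX plates will suit it.

Second, I will allow two to three days at 28–30 °C, then spread a colony into a patch about 2 cm square on fresh selective agar. Twelve vials may take several patches, which need another one to two days.

Third, I will scrape the growth straight into 15% glycerol, divide it among the vials and store them at −80 °C. A separate scraping goes into water for DNA.

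Fourth, I will confirm both junctions by PCR. A mixture would pass that test, so I will also look for the shorter excision band with flanking primers. To estimate retention, I will plate equal volumes of one dilution with and without drug, then divide the selective count by the plain YPD count.

Finally, the handout will tell students to revive their vial on selective agar. Only then will they grow cells overnight in drug-free YP-maltose at 28 °C, plate on YP-maltose for three days, streak on YPD with and without 10 µg/mL nourseothricin, and confirm sensitive colonies by PCR.

The poor liquid growth has only been described qualitatively, in W303, and my patch timings are estimates. I will test one vial before term starts.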